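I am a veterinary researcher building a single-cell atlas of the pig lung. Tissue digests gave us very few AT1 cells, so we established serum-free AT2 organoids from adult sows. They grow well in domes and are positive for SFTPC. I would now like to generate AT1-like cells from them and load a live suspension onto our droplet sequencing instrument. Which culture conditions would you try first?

Start with your intact growth recipe plus a LATS inhibitor, such as 10 µM TRULI, for seven days. Adult human organoids turn on AGER this way, whereas also stripping out Wnt activators and growth factors can make them unhealthy and difficult to dissociate without killing cells.

Transfer to pigs is uncertain, so compare both media on spare domes, judging by viable AGER-expressing single cells recovered rather than staining intensity. Watch the TrypLE digest every four minutes, allowing as long as thirty. Anticipate residual AT2 cells and many intermediates, and avoid labeling those as mature AT1 cells in your atlas.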